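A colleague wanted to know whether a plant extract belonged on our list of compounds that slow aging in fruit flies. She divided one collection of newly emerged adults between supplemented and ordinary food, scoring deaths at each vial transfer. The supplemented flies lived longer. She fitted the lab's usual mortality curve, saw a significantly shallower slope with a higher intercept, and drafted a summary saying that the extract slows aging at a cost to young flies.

On review, the survival claim can stay, but the listing and the supposed cost are premature. Gompertz slope and intercept offset one another: for a fixed benefit, pushing the intercept up pulls the slope down. Early losses on a sticky batch of supplemented food could produce both of her findings. Her significance test cannot settle this, because it contains no information about how collections differ. Even a very convincing slope change may disappear in a repeat that extends life just as much.

She should lead with the Cox hazard ratio and Kaplan–Meier curves, and present both parameters with intervals as descriptive. Overlaying the fitted curves, refitting with delayed entry, and censoring the longest lives may expose fragility, although passing those checks would not earn the label.

The essential step is a fresh collection from different parents, on newly prepared food, analyzed on its own. For each parameter, she should divide the difference between the two treatment effects by √(SE₁² + SE₂²) and inspect their sizes. The extract goes on the list if comparable flattening recurs. This caution rests on sparse mouse data, and her repeat will help show whether it matters here.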